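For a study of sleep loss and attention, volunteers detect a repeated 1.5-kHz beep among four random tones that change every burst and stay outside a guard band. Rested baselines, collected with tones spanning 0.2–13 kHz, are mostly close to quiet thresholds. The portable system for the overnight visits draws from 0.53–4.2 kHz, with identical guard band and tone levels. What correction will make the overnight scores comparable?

Repeat the rested baselines with the portable system's range. A density correction would remove roughly 4 dB, yet restricting sparse random tones to three octaves around the beep can raise thresholds by about 20 dB, because the beep becomes hard to separate from them. You would blame the remainder on sleep loss. Subtracting 20 dB also fails, since that figure is loosely established and good listeners tend to worsen most. Give the staircases that much extra headroom, interleave both ranges in rested volunteers to check the shift, and compare sleep conditions only within one range.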